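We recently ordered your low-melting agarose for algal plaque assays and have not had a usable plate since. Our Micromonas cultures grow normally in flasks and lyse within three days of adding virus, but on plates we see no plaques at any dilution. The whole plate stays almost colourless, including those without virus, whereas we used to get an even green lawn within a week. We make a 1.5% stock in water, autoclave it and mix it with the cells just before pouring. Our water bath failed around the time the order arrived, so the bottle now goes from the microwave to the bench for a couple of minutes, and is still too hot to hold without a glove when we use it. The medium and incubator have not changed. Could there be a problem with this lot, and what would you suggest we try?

The likeliest cause is that the agarose is hot enough to kill your cells. A bottle too hot to hold is probably above 55 °C, and the missing lawn on virus-free plates shows that the algae are failing regardless of infection.

Cool the melted stock to about 30 to 32 °C in a beaker of warm water, checking with a thermometer. Low-melting agarose stays liquid there for long enough to work. Mix it with room-temperature culture to your usual final concentration, typically 0.2 to 0.4%, and pour immediately. Small aliquots cool more evenly.

A faulty lot is less likely, but you can check by pouring virus-free plates with cooled agarose, alongside your old lot if any remains. Lawns should appear within a week. If they still fail, send us the lot number so we can investigate or arrange a replacement.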